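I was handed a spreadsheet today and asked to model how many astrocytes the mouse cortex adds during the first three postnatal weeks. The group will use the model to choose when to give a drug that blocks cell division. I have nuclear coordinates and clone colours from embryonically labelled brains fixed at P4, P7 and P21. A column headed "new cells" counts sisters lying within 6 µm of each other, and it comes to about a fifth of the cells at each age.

What catches my eye is that "new cells" holds steady through P21, when cortical astrocytes have almost stopped dividing. That column really counts doublets, and about 20% is expected at all three ages. Sisters disperse less as the tissue matures, so pairs apparently linger while fewer are made. If I enter them as births, my model will keep expanding clones that change little after P7, and we could schedule the drug after most division is over.

I'll rename the column and keep 100 × cells in doublets / labelled astrocytes scored purely as a description of spacing.

For the model, I need mean clone size per mouse at each age, using rare colours to assign families. The ratio between successive ages gives me net expansion. For timing, I'll request Ki67 staining and EdU-labelled animals, including an intermediate age, and calculate the positive fraction of labelled astrocytes. My provisional dosing window is the first week.

Lingering is only inferred from fixed brains, so I'll confirm that our own late pairs mostly lack recently administered EdU.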